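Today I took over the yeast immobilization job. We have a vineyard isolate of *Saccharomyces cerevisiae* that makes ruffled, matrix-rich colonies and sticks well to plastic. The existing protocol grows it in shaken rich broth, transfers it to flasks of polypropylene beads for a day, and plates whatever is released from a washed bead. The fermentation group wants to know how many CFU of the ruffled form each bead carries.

Normally I would count every colony and label the result "ruffled," but that assumes the trait survives the broth and that only ruffled cells stay on beads. Wild yeasts can give rise to smooth forms in rich medium, and those could attach among their stickier neighbors.

So my priority is to score colony form twice, in the inoculum and in the bead harvest. I will use three independent ruffled colonies, keep passages to a minimum, and disperse flocs before sampling. I need agar that brings out the ruffling, with reference colonies of the same age.

For each form, colonies × dilution factor × recovery volume / plated volume gives CFU per bead. The group will get ruffled CFU, total CFU, and the smooth share before and after attachment. I will check for leftover flocs, since each counts only once.

I have no sound estimate of the loss in this isolate, and bacterial frequencies need not apply. Yeast switching can also be reversible, so I will restreak smooth colonies before calling the change stable.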